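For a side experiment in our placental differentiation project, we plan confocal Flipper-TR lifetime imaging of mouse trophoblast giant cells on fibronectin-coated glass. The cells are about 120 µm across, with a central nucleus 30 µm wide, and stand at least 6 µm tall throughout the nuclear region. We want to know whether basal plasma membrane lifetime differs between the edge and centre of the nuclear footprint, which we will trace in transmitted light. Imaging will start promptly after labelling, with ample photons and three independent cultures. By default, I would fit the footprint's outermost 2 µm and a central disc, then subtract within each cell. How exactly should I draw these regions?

The first consideration is whether both regions sample the basal membrane alone. Flipper-TR also labels the apical surface, and where a spread cell becomes thin, the two membranes can fall within one optical section and create a false lifetime gradient. Here, however, the cell is at least 6 µm tall throughout the nuclear region. A high-aperture confocal objective with the pinhole near one Airy unit gives a section about 1 µm thick, so apical contamination should be slight at both positions.

Internalized dye could contribute from perinuclear vesicles, but prompt imaging limits that accumulation. The cell margin, with its ruffles and thin lamella, lies about 45 µm beyond the nuclear outline and is too distant to interfere. Tracing in transmitted light may misplace the outline by a fraction of the band width, which would mainly soften a local contrast. A 2 µm band is still several times wider than the lateral resolution.

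The geometry then sets the disc size. For a nuclear radius of 15 µm, the band runs from 13 to 15 µm and covers about 176 µm². A central disc of radius 7.5 µm has nearly the same area and leaves a 5.5 µm gap, so lateral blur cannot mix the regions. With ample photons, both support stable fits, and subtraction within each cell removes shared offsets.

None of these risks is large enough to warrant changing the default. The nuclear outline should be traced and transferred to the basal focal plane, with the edge region drawn as its inner 2 µm band and the central region as a disc about 15 µm across on the centroid. The pooled photons in each region can then be fitted with the same decay model, and the edge-minus-centre differences summarized for each of the three cultures.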